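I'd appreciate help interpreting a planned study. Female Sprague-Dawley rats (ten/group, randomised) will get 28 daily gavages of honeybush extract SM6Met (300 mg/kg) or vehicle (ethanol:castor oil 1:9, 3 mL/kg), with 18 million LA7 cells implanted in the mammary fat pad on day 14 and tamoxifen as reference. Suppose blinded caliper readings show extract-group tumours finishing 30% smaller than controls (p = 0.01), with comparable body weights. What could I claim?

Your claim rests on what differs between the randomised groups, so I'd first consider whether four weeks of vehicle could distort the comparison. The rats receive about 0.24 g/kg ethanol and 2.7 mL/kg castor oil daily. That is a small, rapidly cleared ethanol dose for a rat, although the oil may loosen stools. Both groups receive the same amounts, so any shift in baseline tumour growth is shared. To create a 30% difference, the vehicle would have to interact substantially with the extract, and nothing here suggests that. Comparable body weights also argue against smaller tumours arising from poor nutrition or general toxicity.

The timing matters for your wording. Dosing begins two weeks before implantation and continues for about two weeks afterwards, so the extract could affect engraftment, subsequent growth or both. Because you implant cells that are already transformed, you aren't testing cancer initiation, and you aren't starting treatment on established tumours either.

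I'd also consider what the calipers measure. Soon after a large inoculum in immunocompetent, outbred rats, the mass can include inflammation and reflect a host response to the graft. Reduced swelling would have to remove nearly a third of the total volume to explain your result alone. That is less likely than a difference in tumour burden if the controls are growing progressively, and endpoint histology would show the composition directly.

You could claim that oral SM6Met at 300 mg/kg/day, begun two weeks before implantation and continued afterwards, reduced final LA7 mammary tumour size by about 30% relative to vehicle (p = 0.01), without a detectable effect on body weight. Report the confidence interval and describe it as tumour-suppressive activity under a preventive dosing schedule in this model. The result wouldn't by itself establish an oestrogen receptor mechanism, equivalence to tamoxifen or benefit in people, but the comparison with vehicle stands.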